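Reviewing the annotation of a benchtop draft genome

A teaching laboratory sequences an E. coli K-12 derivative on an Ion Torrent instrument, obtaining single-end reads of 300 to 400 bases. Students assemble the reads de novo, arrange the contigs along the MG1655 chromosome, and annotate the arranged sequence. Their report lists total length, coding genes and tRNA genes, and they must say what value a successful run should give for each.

Length and coding genes should approach the reference values, but expect only about half of its 86 tRNAs. Reads this short cannot span rRNA operons or long repetitive tRNA arrays. Contigs break there, and the arrays tend to vanish entirely, as do most operon tRNAs. Estimate the target by subtracting all tRNAs at those loci from the reference total, without retaining one copy of each. Extra coverage will not restore them. The fraction may shift with instrument and assembler, so confirm it on trusted drafts processed the same way.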